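A measurement that cannot distinguish a group from its members finds too few units, each apparently too large.

Candida yeast missing a wall-cutting enzyme illustrate this. In rich broth, daughters remain attached, and a cytometer records each clump as one unusually bright cell. Growth on a nutrient-poor agar yields separate cells, although nobody knows why.

At overactive fly synapses, spontaneous signals overstate the effect of one transmitter vesicle, probably because several are released at once. Physiologists recover the unit by lowering calcium until stimulated release is rare.

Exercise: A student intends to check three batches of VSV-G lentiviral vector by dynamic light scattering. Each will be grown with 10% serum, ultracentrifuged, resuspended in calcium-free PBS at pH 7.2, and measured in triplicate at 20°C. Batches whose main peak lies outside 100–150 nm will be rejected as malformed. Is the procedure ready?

Solution: The criterion describes individuals, but the instrument sizes whatever moves together, so any association pushes the answer upwards. Virions correspond to the yeast cells or vesicles, and the peak to the clump or compound signal. Normal batches would be rejected.

Lowering calcium, which helps the physiologist, is insufficient here. Purification removes dispersing serum proteins, and this vector then self-aggregates in neutral, calcium-free buffer, giving a main peak around 400–500 nm.

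The student should drop the cutoff and titrate serum up to 10% at several vector dilutions, keeping the pH below 7.4. The large peak should diminish as serum per virion increases. Serum-only blanks and retention of vector signal through a 0.2 µm filter will distinguish dispersal from added background. Batches should then be compared at matched serum-to-virus ratios.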